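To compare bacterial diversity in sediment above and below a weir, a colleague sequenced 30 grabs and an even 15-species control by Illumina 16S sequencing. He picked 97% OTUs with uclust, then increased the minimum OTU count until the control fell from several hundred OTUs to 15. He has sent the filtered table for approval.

This table needs rebuilding. The control contains only abundant species, so reaching 15 says nothing about how many rare sediment taxa were deleted. Remove singletons and doubletons, and start with a cutoff of 0.00005 × total reads. With locations hidden, examine what each grab retains around that value, relaxing it if plausible OTUs abundant in a few grabs are lost. Should the control still hold several times 15, look for mosaic sequences and matches to other libraries. Then replace uclust, which can generate hundreds of false OTUs, with UPARSE, mothur or a denoiser.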